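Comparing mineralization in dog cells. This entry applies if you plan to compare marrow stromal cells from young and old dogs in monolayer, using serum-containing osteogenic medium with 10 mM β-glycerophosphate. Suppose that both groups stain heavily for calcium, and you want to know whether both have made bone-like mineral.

Staining cannot settle this. In human marrow cultures, that dose gives fluctuating, donor-dependent phosphate, shifts markers and leaves stainable but calcium-poor deposits. Spontaneous precipitation is the leading explanation for their composition, ahead of a contribution from non-mineral phosphate. Expect similar trouble in dogs, but verify it, especially as laboratories disagree. Run 3 mM sodium phosphate (pH 7.4) alongside, sampling medium phosphate before and after feeds. Assay acid-extracted layers colorimetrically for calcium and phosphate. Adopt the replacement if phosphate holds steadier and mineral forms with a molar Ca/P near bone's 1.63.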